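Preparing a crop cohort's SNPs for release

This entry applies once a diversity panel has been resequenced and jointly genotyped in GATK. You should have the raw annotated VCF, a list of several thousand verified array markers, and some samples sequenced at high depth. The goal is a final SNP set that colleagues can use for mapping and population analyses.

1. Extract the array sites from the raw VCF. Variant quality score recalibration learns from the annotations in these records, whatever a marker's history on the array.
2. Delete markers showing QD < 2, FS > 60, MQ < 40 or SOR > 3. This is the essential step. Left in, poorly called markers train the model to accept artifacts and force a sensitive tranche to adopt a permissive cutoff.
3. Inspect the annotation histograms and count the remaining markers, because standard thresholds may not fit every cohort.
4. Assign the cleaned list to both training and truth, since one shapes the model and the other fixes the cutoff. Set the prior with Q = −10 log10(1 − p), which gives about 13 for 95% confidence.
5. Recalibrate the raw calls and start at 99.9% sensitivity. Only the resource needs hard filtering, as the model judges everything else.
6. Compare population clusters and linkage disequilibrium decay with a high-coverage benchmark, because this procedure rests on narrow evidence. Tighten the tranche if clusters merge or decay is too rapid.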